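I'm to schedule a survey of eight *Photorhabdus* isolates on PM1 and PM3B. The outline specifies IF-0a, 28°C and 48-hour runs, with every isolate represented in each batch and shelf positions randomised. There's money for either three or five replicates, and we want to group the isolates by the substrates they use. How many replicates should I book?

Batch effects would normally dominate this discussion, but putting every isolate in every run keeps them from masquerading as strain differences. What catches my eye is that all the replicates inherit one base medium. Repetition shrinks random scatter, but if a shared condition depresses the signal, it only makes the wrong answer more precise.

IF-0a is reported to inhibit *Photorhabdus* growth and respiration, and tested strains can't use inorganic nitrogen. The cause of the inhibition is unknown, and I don't know whether our eight would suffer equally. Five replicates might give beautifully consistent false negatives, and group the isolates by how well they tolerate the fluid.

I'll book three, and put a pilot week ahead of them. Each isolate will go into both IF-0a and ammonium-free modified M9, with matched dye and density, and with mannose and Casamino Acids in both. Weaker colour in IF-0a would confirm the problem for that isolate. Provided they all respond in M9, the survey will use it throughout, with 0.05% Casamino Acids for PM1 and 20 mM mannose, without amino acids, for PM3B.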